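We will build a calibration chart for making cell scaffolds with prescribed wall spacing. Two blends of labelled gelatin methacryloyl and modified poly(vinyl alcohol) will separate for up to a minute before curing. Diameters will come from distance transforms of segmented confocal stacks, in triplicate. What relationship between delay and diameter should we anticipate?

The proposal equates every fluorescent boundary with a wall. Features recognised purely by form tend to include strays, as when pollen counters mistake stained blobs for viable grains and overrate certain genotypes.

The strays here are matrix droplets trapped in coarsening pores, which cut measured distances short despite accurate segmentation. Spacing should increase with delay, but one blend could appear to stall, and its chart would then prescribe scaffolds coarser than intended.

I recommend examining pore interiors in both blends, especially at the longest delays. Matrix islands enclosed on all sides in 3D should be treated as pore space before the transform is run. Verify the resulting chart with manual wall-to-wall measurements, and substitute these wherever the droplets cannot be isolated.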